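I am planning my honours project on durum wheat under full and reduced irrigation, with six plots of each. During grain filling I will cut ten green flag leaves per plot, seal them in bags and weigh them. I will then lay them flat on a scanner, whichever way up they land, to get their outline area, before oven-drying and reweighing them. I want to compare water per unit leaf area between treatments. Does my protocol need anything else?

Your protocol is sound. Which way up a leaf lies matters when water is inferred from reflectance, because the lower face of a durum flag leaf reads wetter than the upper on indices using 1600 nm. Your water values come from a balance, which weighs the whole leaf, and the outline has the same area from either side. You have no reason to record or standardise the face.

1. Sample both treatments over the same short period of the day, and keep the sealed bags cool and shaded.

2. Weigh each leaf promptly, blotting off any surface moisture first.

3. Scan it flat with a scale before it curls, and measure its one-sided area.

4. Dry it at about 70 °C to constant mass and reweigh it.

5. Calculate (fresh mass − dry mass)/area in g/cm².

6. Average the ten leaves from each plot, and compare the treatments with six plots each as your replicates.

Go ahead, and let the leaves lie on the scanner whichever way they land.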